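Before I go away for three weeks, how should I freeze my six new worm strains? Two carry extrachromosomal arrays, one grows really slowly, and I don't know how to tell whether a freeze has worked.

Freeze freshly starved L1s and L2s at −80 °C, and test thaw one vial per strain before leaving. Start about two weeks ahead if you can, with the slow strain first.

1. Set up three or four 6 cm plates per strain. For arrays, pick 15 to 20 marker-positive adults per plate, and give the slow grower extra founders.
2. Wait until the food has just run out and young larvae are plentiful.
3. Wash off in about 3 ml of M9 or S buffer and add an equal volume of standard 30% glycerol freezing solution.
4. Put 1 ml into each of five or six labelled cryovials, and place them at −80 °C in a polystyrene box so they cool slowly.
5. After at least a day, thaw one vial at room temperature and tip it onto a seeded plate, beside the lawn.
6. Look for dozens of crawling worms the next day, then confirm that they reproduce. Many corpses are normal. For arrays, you need marker-positive survivors that pass the marker on.

Whatever the result, leave Parafilmed plates of every strain at 15 °C. They will easily survive three weeks starved, so anything that fails or isn't ready can be chunked and frozen when you return. Just remember to repick array carriers.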